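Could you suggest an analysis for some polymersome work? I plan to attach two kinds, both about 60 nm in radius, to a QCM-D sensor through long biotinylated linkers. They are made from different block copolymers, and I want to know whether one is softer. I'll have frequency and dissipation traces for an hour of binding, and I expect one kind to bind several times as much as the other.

The customary analysis extends a straight line through ΔD/|Δf| versus |Δf| to zero, but with tethered particles that intercept can reflect how much has bound. For tethered liposomes and exosomes, the ratio gains about 40% whenever |Δf| falls tenfold, so the answer moves with the fitting window. That isn't established for polymersomes, but guarding against it costs you little.

Run both kinds with the same linker and buffer, and analyze the same overtone with the same frequency normalization. Your sizes already match, which matters because size also affects dissipation. Zero Δf and ΔD immediately before each injection, since a leftover offset distorts the ratio at small shifts.

The important step is to read both curves at one value of |Δf|. Let the weaker binder set it. If that sample only gets to 12 Hz, you might take 10 Hz, provided this is well above your noise. Ignore how long each run takes to get there, and compare the two copolymers by their ΔD at the moment they cross that value.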